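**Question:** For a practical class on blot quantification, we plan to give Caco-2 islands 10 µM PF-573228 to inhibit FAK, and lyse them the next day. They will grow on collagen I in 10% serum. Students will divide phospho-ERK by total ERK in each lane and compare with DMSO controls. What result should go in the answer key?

**Best answer:** Uneven loading is the usual worry with student blots, but your total ERK normalization covers that.

The harder part is predicting how a whole living circuit responds to the loss of one input. Arrows show what can activate what, but omit the competing inputs and brakes that determine where the output settles. It may even settle above baseline.

A key based on "FAK activates ERK" would predict a weaker band, and could penalize students for measuring correctly.

In Caco-2 cells grown your way, provisionally expect a stronger one. Phospho-ERK can be up within an hour and approach double the control by 24 hours, although FAK phosphorylation and migration are reduced. The mechanism hasn't been established. Reports from other systems include decreases and no change, so rehearse with your own cells.

Collect drug and DMSO samples at one hour and at the class endpoint. Blot FAK-pY397 and total FAK as well as the ERK pair, and let pY397 show whether the inhibitor acted. Write the key from the direction that you actually measure.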